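Repeated enzyme digestion is meant to free epithelial cells from early rhesus placenta. Stopping after three rounds seems a prudent guard against contamination, yet later rounds can give more and purer cells, possibly because surface material must come off first. A cautious collection method can thus leave most of its target uncollected.

Exercise.

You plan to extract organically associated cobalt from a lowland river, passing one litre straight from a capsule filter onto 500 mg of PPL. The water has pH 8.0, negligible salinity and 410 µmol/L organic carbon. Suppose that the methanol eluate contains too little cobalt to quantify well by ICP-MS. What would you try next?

Solution. Leaving the water unaltered is the cautious choice here, like stopping digestion early, and the flow-through is the discarded tissue. Most ligands bear a charge at pH 8 and take their cobalt past the sorbent, so a poor extract need not mean a poor river.

The placenta calls for more rounds, but more water would just suffer the same loss. Change the retention instead. At pH 2, about four times as much river organic matter is held, outweighing any breakup of complexes. Cobalt yield rises about fourfold. Copper doubles too, although not at mid-estuarine salinity. Acidify fresh filtrate to a measured pH of 2 with trace-metal-grade HCl, condition a new cartridge with methanol and 0.01 M HCl, and slowly load the same volume.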